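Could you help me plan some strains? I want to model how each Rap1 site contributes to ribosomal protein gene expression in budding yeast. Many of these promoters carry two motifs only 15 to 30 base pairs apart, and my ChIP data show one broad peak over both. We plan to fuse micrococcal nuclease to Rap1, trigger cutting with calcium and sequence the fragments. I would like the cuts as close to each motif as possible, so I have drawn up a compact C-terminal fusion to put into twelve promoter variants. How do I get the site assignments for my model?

Change the construct before making those strains. A compact fusion may cut nothing, and your model would read that as empty sites. The nuclease (MNase) hangs from the protein's terminus, and Rap1's C-terminal domain is predicted to sit above its DNA-binding domains. With a linker of about 8 residues there, expect no detectable cleavage. Insufficient reach is the likely but unproven reason.

1. Use the established linker of about 33 residues, followed by mature MNase (residues 83–231). Keep the triple FLAG epitope and cloning residues, because they supply reach.
2. Inspect what separates each terminus from the DNA-binding region. If you need another cutting pattern, try tagging the N-terminus.
3. Test one strain before deriving the twelve. Permeabilise cells, add calcium and run genomic DNA on a gel, including a sample without calcium. A working Rap1 fusion should give a smear by about 2.5 minutes, when free nuclear MNase barely does. Healthy growth and a full-length band on a blot cannot establish this.
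4. For sequencing, sample from 10 to 60 seconds and choose the best signal over background at known sites, probably 30–40 seconds. Minutes of digestion add background and weak-motif sites.
5. Multiply fragment-end counts at each base by genome size divided by mapped fragments. Subtract free MNase counts scaled the same way.
6. Average the result around strong, isolated Rap1 motifs, all oriented alike. One site can give three peaks, one on each flank and one between the motif's halves, so counting peaks would overcount sites.
7. Interpret each pair using that profile, and mutate the motifs individually to confirm your assignments before fitting expression.

The linker evidence covers only a few yeast factors, and 33 residues is a tested default rather than an optimum. If you still want to try the compact version, run it beside the long one.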